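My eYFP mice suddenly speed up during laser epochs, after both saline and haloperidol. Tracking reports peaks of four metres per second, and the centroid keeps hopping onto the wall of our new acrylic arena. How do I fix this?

Your tracker is almost certainly following laser reflections on the acrylic, since mice can't reach four metres per second in an arena.

- Cover the ferrule junction with black heat-shrink and paint the headcap black, which also removes a visual cue.
- Line the walls with matt material, or use infrared illumination with an infrared-sensitive camera and a filter that blocks the laser.
- Restrict detection to the floor and set limits on body size and movement between frames.

To confirm the fix, pulse the laser with the cord attached to a dummy mouse. The centroid should stay still.

Retrack your existing videos with the new settings, or use DeepLabCut or SLEAP if the hopping persists. Simply deleting fast frames would leave smaller errors and selectively remove data from laser epochs.

Then check the saline and haloperidol sessions separately, since light that undrugged mice ignore may rouse sedated ones. Judge any opsin effect against eYFP mice given the same injection and light.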